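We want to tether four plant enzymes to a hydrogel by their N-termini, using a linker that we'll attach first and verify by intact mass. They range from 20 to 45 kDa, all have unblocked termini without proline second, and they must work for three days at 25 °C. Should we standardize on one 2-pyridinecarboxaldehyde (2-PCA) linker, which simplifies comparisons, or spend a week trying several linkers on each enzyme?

The familiar concern is a terminus that can't react, and your description rules out the usual reasons for that.

What catches my eye is the expectation that one reactive treatment will do a single job on four different molecules. Each offers other groups to attack, and the resulting species can be scored as the one you wanted. Smoke researchers meet this when a laser intended to measure soot probably makes more of it from organic particles, inflating the reading.

Your linker could similarly inflate the count of end-labeled enzyme by attaching elsewhere. You might then blame an enzyme for poor activity when it is merely tethered badly. That is a suspicion for your proteins, but 2-PCAs can give persistent adducts involving neither the N-terminus nor lysine, and a mass showing one linker doesn't say where it sits.

Spend the week, since neither selectivity nor stability transfers reliably between pairs. Try different 2-PCAs and a triazolecarbaldehyde, starting with 50 µM enzyme and 100 equivalents at pH 7.5. Inspect spectra before and after a day of cold dialysis, and map the single-label product if multiple additions remain. Then follow loss for three days at 25 °C, dialyzing so that reattachment can't hide it. Adopt a common linker only if all four enzymes pass.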